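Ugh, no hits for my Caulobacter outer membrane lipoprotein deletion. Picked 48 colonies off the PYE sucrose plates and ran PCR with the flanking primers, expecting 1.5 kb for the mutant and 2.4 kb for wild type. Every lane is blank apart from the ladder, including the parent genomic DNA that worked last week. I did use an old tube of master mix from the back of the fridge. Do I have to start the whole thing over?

No, don't start over. Your parent DNA control failed too, so the PCR didn't work and you haven't learned anything about the colonies yet. Even wild-type colonies should have given the 2.4 kb band. The old master mix is the obvious suspect.

Before redoing all 48, test fresh mix on the parent DNA, two or three colonies and a water control, using last week's program.

- If the parent and colonies amplify, bin the old mix and rerun the screen.
- If only the parent amplifies, fix the colony template. Suspend a barely visible speck of cells in 50 µL of water, heat at 95 °C for 10 minutes, and use 1 µL, since too much material inhibits the reaction.
- If the parent is still blank, make fresh primer dilutions and check the program and additives. Caulobacter's GC-rich DNA often needs about 5% DMSO or a GC enhancer, and Taq needs about two and a half minutes of extension for the larger band.

Meanwhile, keep the sucrose plates and patch the colonies onto plain PYE and PYE with your vector's antibiotic. Screen the sensitive ones, because resistant colonies still carry the plasmid and have usually just inactivated sacB. Include any small or late colonies, as an envelope mutant may grow slowly on sucrose.

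If a working PCR shows only wild type, you still only need to go back to the integrants. Repeat the outgrowth, counterselection and patching from a couple of independent ones, in PYE and M2G minimal medium side by side (allow three to five days for M2G plates). An envelope mutant may be hard to recover in PYE, possibly because of its low osmolarity. If both give only wild type, try them again with a complementing copy present to see whether the gene is essential.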